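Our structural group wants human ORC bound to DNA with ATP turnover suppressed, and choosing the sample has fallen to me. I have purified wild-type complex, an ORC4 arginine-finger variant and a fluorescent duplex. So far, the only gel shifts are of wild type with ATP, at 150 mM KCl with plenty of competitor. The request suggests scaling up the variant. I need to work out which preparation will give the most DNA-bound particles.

I cannot assume that removing the arginine finger leaves DNA binding intact. Yeast Orc4-R267A appears normal in gentle footprinting, yet loses the roughly sevenfold stimulation by ATP in stringent gel shifts. The corresponding human mutation appears to impair binding too. Scaling it up could leave us with grids full of DNA-free protein.

My first choice is therefore wild type with ATPγS. In yeast this binds about as well as with ATP, although I should not assume that the numbers transfer to human ORC.

I will run both proteins on one gel with ATP, ATPγS and no nucleotide, treating the last mixtures with apyrase before ORC goes in. Staying below saturation, I will calculate shifted/(shifted + free) from the single-ORC band and normalise to wild type with ATP. If ATP stimulates wild type but the variant's ratio with and without ATP is near one, the variant has lost that response. If ATPγS preserves wild-type binding, that is our sample.

Because ATPγS is slowly hydrolysed, I will also measure turnover over the time needed to prepare grids.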